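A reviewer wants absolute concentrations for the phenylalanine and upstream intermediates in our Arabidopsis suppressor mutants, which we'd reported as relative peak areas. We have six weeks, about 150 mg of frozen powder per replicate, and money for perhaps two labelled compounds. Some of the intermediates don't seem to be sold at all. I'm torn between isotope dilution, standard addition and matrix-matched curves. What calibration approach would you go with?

I'd use isotope dilution for phenylalanine, standard addition for the intermediates you can buy unlabelled, and keep relative values for those with no standard. None of the three approaches gives a true concentration without an authentic standard, and reviewers generally accept that when it's stated plainly.

Settle the extraction first. Arogenate becomes phenylalanine even in unbuffered extracts, so mutants that accumulate it can read severalfold too high, and labelled phenylalanine won't reveal that. Extract about 40 mg per replicate in 400 µL of cold 2:1 methanol:chloroform, leaving enough powder for two repeats. Per 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase, redissolve in 80% methanol with 1 mM NaOH and run promptly by zwitterionic HILIC, since arogenate also gives phenylalanine ions and must be resolved. Process a second aliquot with water and no NaOH, both to gauge conversion and for dehydroquinate and dehydroshikimate. Neither prep is reliable for chorismate, phenylpyruvate or phosphorylated intermediates.

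Buy ring-labelled carbon-13 phenylalanine, which coelutes better than deuterated versions. Spend the second label on the intermediate your conclusion most depends on, probably shikimate, if it can arrive within two weeks. If it's arogenate, make that from nitrogen-15 aspartate and prephenate with prephenate aminotransferase, which lets you track both conversion and its poor recovery. Add both labels with the extraction solvent at roughly endogenous levels, and run seven-point curves covering wild type through to your highest mutant. Check the stated purity of prephenate standards, and make them up fresh.

For standard addition, split a pooled extract of each genotype and add zero, one, two and four times the estimated endogenous amount. If the slopes agree within about 15%, one matrix-matched curve will serve for all samples, using its slope since there is no analyte-free matrix. If they differ, dilute further or use each genotype's own slope. Spike some spare powder before extraction as well, because additions to extracts correct for ion suppression but not for losses.

For the unavailable compounds, report fold changes and say how you identified them. Avoid borrowing a related compound's curve, as responses can differ severalfold. If one is essential, ask a lab that makes it now. Arogenate can also be estimated from the extra phenylalanine released by deliberate acid treatment.

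Order this week, validate on spare wild type and your highest mutant by week three and run the samples in week four. Report nmol per gram fresh weight, with recovery, precision and quantification limits for each compound.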